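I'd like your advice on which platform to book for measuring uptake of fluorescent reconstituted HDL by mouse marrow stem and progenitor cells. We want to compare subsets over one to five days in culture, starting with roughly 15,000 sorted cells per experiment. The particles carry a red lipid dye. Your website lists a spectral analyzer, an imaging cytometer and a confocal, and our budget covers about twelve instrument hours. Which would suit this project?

Book the spectral analyzer for most of the project. It separates rare subsets best, copes well with small samples and can unmix the autofluorescence that rises in culture. Its limitation is that it can't distinguish bound particles from internalized ones.

I'd allow two hours for panel setup, eight for the time course and two on the imaging cytometer to confirm internalization at one early and one late time point. Imaging loses more cells, so use a separate sort or c-Kit-enriched marrow. Choose the confocal instead only if organelle localization matters.

With 15,000 cells, take days one, three and five, with triplicates of about 1,200 cells and the rest for controls. Weight the seeding toward day one, before they expand. Restain for lineage, c-Kit, Sca-1, CD48, CD150 and viability, keeping fluorophores clear of your dye, and aim for at least 100 events per subset, pooling wells if necessary. Use bulk marrow and beads for reference controls, plus unstained cultured cells for autofluorescence.

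Give a fixed pulse of about two hours before each harvest and report signal per cell within each subset, since continuous exposure mixes uptake with dilution by division. Days with the particles may also expand the progenitors you're comparing, so if you do leave them in, check counts against buffer-only wells. Include a 4°C binding control and competition with a 20- to 50-fold excess of unlabeled HDL. Lipid dyes can transfer without the particle, so label the apoA-I too if you want to claim whole-particle uptake.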